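Enzymatic harvesting is meant to collect successive crops of cells from cultured heart fragments. In serum-free medium, it probably also dissolves the coating that the next crop must cling to, so yields can plunge while the tissue remains productive.

Macrophage harvesting has a related cost. Prolonged warm digestion releases cells but dims their CD11b surface staining, probably through cleavage, and identical treatment need not cost every group equally. In both, handling creates an apparent biological shortfall.

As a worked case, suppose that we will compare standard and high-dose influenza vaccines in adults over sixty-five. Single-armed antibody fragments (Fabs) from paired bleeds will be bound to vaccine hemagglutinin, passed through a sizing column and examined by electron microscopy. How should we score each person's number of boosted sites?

A score taken after processing omits whatever the processing dislodges. The column replaces the enzyme here, although it cuts nothing: weak Fabs probably just dissociate. Antibodies recalled from old infections are candidates, so whichever vaccine recalls more of them could wrongly appear narrower.

The score needs additional antigens, because Fabs too weak to register on the vaccine strain can register on one resembling their first target. Map each bleed separately against vaccine hemagglutinin and older ones that these adults probably encountered, using the same panel for both groups. Find the sites that appear or increase within each antigen, then merge the lists, counting each site once per person.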